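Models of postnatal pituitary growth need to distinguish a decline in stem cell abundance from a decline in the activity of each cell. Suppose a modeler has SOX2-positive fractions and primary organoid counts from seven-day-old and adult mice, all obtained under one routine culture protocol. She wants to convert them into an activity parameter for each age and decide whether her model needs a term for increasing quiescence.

Before fitting anything, obtain counts for both ages in a reduced medium alongside the complete adult formulation. The reduced version consists of the usual supplemented base plus RSPO1, EGF, SB202190 and cholera toxin at established concentrations.

Complete medium inhibits neonatal organoid formation enough to bring the two ages close together. Dividing those counts by the severalfold larger neonatal stem cell fraction can even make young stem cells appear less active. The model would then absorb a culture effect as developmental biology.

Allocate cells from each of at least three preparations per age to both media, at 10,000 per dome, and score them together before passaging. Then compute:

Activity = organoids ÷ (cells seeded × SOX2-positive fraction).

Use the reduced-medium values once a paired analysis supports a neonatal gain without an adult loss. Expect a neonatal advantage on the order of tenfold per stem cell. That size is provisional, and organoid formation is only a proxy for activity in the gland. Refit with the complete-medium values to show how strongly the quiescence term depends on culture conditions.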